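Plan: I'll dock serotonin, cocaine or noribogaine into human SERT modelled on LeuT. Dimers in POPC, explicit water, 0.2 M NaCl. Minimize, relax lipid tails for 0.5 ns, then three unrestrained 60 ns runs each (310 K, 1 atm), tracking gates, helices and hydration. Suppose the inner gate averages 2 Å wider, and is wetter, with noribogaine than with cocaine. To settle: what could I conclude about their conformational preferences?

If this comparison proved wrong despite three well-behaved runs per ligand, I would look first at what they all inherited, the starting model. SERT shares only about a fifth of its sequence with LeuT, and after a brief lipid relaxation the protein will still be settling. Loosened packing could widen a gate and admit water. However, both complexes share that model, and the core is its best-conserved part. To produce your result, drift would have to affect the inner gate repeatedly more with noribogaine than with cocaine. That is unlikely if core RMSD levels off, the helices stay intact and the difference recurs across runs, all of which your trajectories will show.

The other place I would look is the averaging. A full transport transition takes far longer than 60 ns, so one protomer that happened to lose its Na2 sodium and open could bias the mean. With both sites occupied you have six protomers per ligand, though, and one alone would need to open by about 12 Å to create a 2 Å difference. That would be obvious in the individual traces. Two or three smaller openings are more plausible, and would be best reported as an opening frequency. Local gate movement and water entry can occur within tens of nanoseconds, and the extra hydration suggests that the wider distance represents real space along the pathway.

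You could reasonably conclude that, in this model, noribogaine favours early movement towards an inward-facing state relative to cocaine, which keeps the cytoplasmic side more closed. That fits their established pharmacology. Use serotonin as the substrate reference, and check the outer gate before calling the cocaine state outward-open. The result supports a direction of preference, although it doesn't give equilibrium populations or show that a fully inward-open state was reached.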